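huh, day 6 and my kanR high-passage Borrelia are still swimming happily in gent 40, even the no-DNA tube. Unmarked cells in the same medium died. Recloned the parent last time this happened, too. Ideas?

My best bet is the kanamycin cassette itself. If it's the usual flgB-aphI, it can raise the gentamicin MIC roughly fourfold, enough for growth at 40 µg/mL, possibly because the enzyme acts weakly on gentamicin too. The dead unmarked cells show the drug works, and recurrence after recloning suggests something every cell carries, so I wouldn't reclone again.

1. If it's cross-resistance, other strains with the same cassette should also tolerate more gentamicin. Keep kanamycin at 200 µg/mL and raise gent to at least 80, which cells with the gent marker aacC1 tolerate easily.
2. The parent may already carry aacC1 from an earlier construct or a mix-up, which recloning wouldn't remove. PCR for it today, and go back to a verified stock if it's positive.
3. The lineage may have a fixed resistance mutation. In that case an independent strain with the same cassette should be more sensitive, and an earlier freeze may be too.
4. A heavy inoculum can leave motile survivors at day 6. This matters mainly if your unmarked control started thinner. Dilute 1:100 into fresh gent medium and see whether numbers actually rise.

One experiment sorts out most of this and sets your dose, which may vary with strain, cassette and medium. Inoculate the parent, unmarked cells, an independent kanR strain and a known gentR strain at 10^5 cells/mL into 0, 20, 40, 80, 160 and 320 µg/mL gentamicin, in duplicate. Leave out kanamycin and count by darkfield over a week, since medium colour alone can mislead.

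Repeat the transformation at about twice the lowest dose that stops the parent, probably 160 µg/mL, provided the gentR strain grows well there. That margin isn't guaranteed over a long selection, so keep a no-DNA control at the same density throughout. If there's no clean window, switch to aadA with 50 to 100 µg/mL streptomycin, after checking the parent is sensitive. If you must keep both existing markers, try introducing the gent construct first and kan second, since aacC1 doesn't protect against kanamycin.

Treat the current transformation as unselected. If it's precious, freeze some now, passage the rest at the higher dose beside the parent, and confirm survivors by PCR.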